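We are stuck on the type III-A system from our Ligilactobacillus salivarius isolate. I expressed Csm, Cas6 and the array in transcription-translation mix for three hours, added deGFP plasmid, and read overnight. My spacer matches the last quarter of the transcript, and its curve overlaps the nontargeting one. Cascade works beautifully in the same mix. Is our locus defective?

You cannot tell yet. Change the timing first, because the advance expression that boosts Cascade can leave active Csm looking inert. Mix 1 nM Csm plasmid, 0.5 nM reporter and any induction components simultaneously, then read immediately for 16 hours at 29°C.

Also build several spacers against the transcript's early region. The evidence on position is slim, so run your present spacer beside them. Score each endpoint as (targeting − blank)/(nontargeting − blank), blanking on mix alone. Even if every value stays near one, the locus could still be functional.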